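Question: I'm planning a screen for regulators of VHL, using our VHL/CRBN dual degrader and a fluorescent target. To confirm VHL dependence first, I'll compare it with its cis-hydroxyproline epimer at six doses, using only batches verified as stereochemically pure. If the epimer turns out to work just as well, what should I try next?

Best answer: Most people would blame contaminating parent, but your purity check covers that. Look instead at the second route to your endpoint, since a functioning alternative makes a blocked route seem expendable. Bacteria lacking their transferrin receptor can still grow on that iron source in lenient plate tests, probably because another transporter scavenges freed iron.

Your scavenger is CRBN, and it may be getting extra help. On limited evidence, the epimer can reach higher exposure inside cells, letting it rival or beat the parent even when VHL contributes a lot. You could drop a usable screen.

Next, titrate the parent alone in matched wild-type and VHL-knockout cells. Slower or less potent degradation in the knockout would support a VHL contribution. To investigate the tie, run CRBN NanoBRET on both compounds, live and lysed. Equal lysed IC50s with a lower live value for the epimer would implicate exposure.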